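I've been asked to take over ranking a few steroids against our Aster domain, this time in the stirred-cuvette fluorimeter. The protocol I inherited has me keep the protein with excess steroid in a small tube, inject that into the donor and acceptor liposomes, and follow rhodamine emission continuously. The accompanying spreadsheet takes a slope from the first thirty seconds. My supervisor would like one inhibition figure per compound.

I should stir each steroid with the liposomes for two minutes and inject the protein afterward. Preloaded protein would stall, longer with more steroid, and then take off, so thirty seconds would flatter the compounds. Reversing the additions should all but eliminate that stall.

With lipid held constant and no lag visible, I'll rank by 1 − v(steroid)/v(vehicle), taking initial slopes less the protein-free slope. I expect substantial transfer to survive whichever way I mix. Steroid moving into membranes is only the likely explanation, so I'll also record both orders for ten minutes or more.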